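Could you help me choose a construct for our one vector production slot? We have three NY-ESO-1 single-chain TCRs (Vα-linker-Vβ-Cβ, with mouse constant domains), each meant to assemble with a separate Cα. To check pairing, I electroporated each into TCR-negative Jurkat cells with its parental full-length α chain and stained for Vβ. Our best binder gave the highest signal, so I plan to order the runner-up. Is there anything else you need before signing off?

Your α chain had no partner available except the scTCR. Under those conditions nearly any α will carry a three-domain construct to the surface. In a T cell, β captures α while your supplied Cα competes for the scTCR. Adding β alone can cut the signal severalfold, so hold the order until you know what survives competition.

1. Make a CDR3α point mutant of each candidate. Check that, with Cα, it reaches the surface but no longer binds multimer.
2. Choose a full-length, nonparental β from another Vβ family, so it cannot rebuild the original receptor or confuse staining.
3. Express both scTCR versions alone, with Cα, with α, with α and β, with α and Cα, and with all three partners. Run replicates using the parental α and several unrelated human α chains. Avoid murinized α, which exaggerates pairing with mouse Cβ.
4. Stain for the scTCR's Vβ and cognate multimer. From Vβ fluorescence, calculate (with α and β − alone)/(with Cα − alone). This index is unvalidated and has no cutoff, so judge differences against replicate variation. Use multimer to assess mixtures containing both α and Cα.
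5. Look for binding restored to the mutant by parental α. This demonstrates Vα replacement, which could create new specificities. The unmutated construct can bind just by borrowing Cα.
6. Confirm in primary T cells, comparing mutant plus parental α against mutant plus Cα. Test function with titrated peptide and endogenously processed antigen, since saturating peptide magnifies the effect.

Give the slot to the candidate with a low index, little restored binding and strong unmutated binding when all partners are present. If your best binder still mispairs, try a disulfide between Vα and the linker's C-terminal end before dropping it. The evidence for this approach is thin, and passing does not establish clinical safety.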